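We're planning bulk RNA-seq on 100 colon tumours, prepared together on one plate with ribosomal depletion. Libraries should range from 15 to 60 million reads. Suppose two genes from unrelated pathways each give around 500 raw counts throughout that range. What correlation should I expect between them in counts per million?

Best answer: Most people would ask about plate effects, but you have only one plate. Look instead at your steady numerators over a changing denominator. Division turns anything flat into a mirror image of the divisor. Urine chemists meet this when they correct for dilution: a background signal that doesn't dilute seems to rise whenever someone drinks.

Both your genes will look four times higher in the smallest libraries than in the largest. Expect a positive correlation, possibly strong, which you could mistake for co-regulation.

Many genes aren't proportional to library size, and neither one plate nor a clean PCA excludes this. After normalization, calculate every gene's Spearman correlation with log library size; about 95% should lie within ±0.2 if there is no dependence. Plot your pair too. Where trends appear, regress each gene's log expression on log library size and correlate the residuals, provided library size doesn't track the biology you want.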